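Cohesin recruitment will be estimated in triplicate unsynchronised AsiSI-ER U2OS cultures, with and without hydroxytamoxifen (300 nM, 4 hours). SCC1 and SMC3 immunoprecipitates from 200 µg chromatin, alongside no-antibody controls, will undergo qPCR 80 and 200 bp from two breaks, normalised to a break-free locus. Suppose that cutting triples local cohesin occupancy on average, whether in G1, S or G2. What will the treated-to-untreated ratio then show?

Let's start with the mixture of cells, say roughly half in G1, a third in S and the rest in G2. If recruitment happened only in G2, a tripling in a sixth of the signal would give about 1.3-fold overall, which would be serious dilution. But we have supposed a tripling in every phase, so the factor of three comes out of the sum whatever the proportions or starting occupancies. Four hours is also short beside a roughly day-long cycle, leaving little time for the mixture to shift. And since the tripling is a local average, we shouldn't discount it again for uncut copies.

Next we can ask whether the template survives 80 and 200 bp from an end, since normalising to a distant locus won't correct local DNA loss. Resection removes one strand and leaves the other amplifiable. If roughly 5 to 20% of copies were resected, we would lose about 2.5 to 10% of the template, taking three down to around 2.7 to 2.9. We would need to lose two thirds to hide the recruitment. Amplicons lying to one side of the cut are otherwise intact.

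Finally, we have nonspecific recovery. If background made up a fifth of the untreated signal, a true tripling would read as 2.6. It would have to make up half to bring us down to two, and the no-antibody controls let us gauge and subtract the bead background. With 200 µg of chromatin, representing millions of cells, template numbers should be ample, and these few loci take a negligible share of the antibody.

We should therefore see a treated-to-untreated ratio of about three for both SCC1 and SMC3, at both distances, perhaps slightly lower before background correction. The break-free locus should stay steady, and there is no need to synchronise the cultures.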